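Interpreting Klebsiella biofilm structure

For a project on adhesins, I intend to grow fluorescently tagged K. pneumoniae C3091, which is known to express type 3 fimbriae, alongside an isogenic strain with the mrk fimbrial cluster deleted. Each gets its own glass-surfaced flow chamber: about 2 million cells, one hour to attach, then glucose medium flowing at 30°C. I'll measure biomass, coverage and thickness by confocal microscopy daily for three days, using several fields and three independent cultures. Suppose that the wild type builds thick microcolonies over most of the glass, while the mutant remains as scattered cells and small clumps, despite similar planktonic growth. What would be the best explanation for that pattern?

Confocal microscopy here reports fluorescent cells that remain on the glass under flow. Sparse signal could therefore mean poor retention, poor growth or cells that are present but dim. Similar planktonic growth argues against a general growth defect. Dimness is also a weak explanation, since individual mutant cells are visible, and oxygen limitation or light attenuation would chiefly hide the interior of the thick wild-type colonies. That would understate the difference. A transmitted-light view would readily reveal any substantial unlabelled biomass.

The deletion might also disturb neighbouring genes. This deserves consideration because the nearby mrkHIJ genes participate in cyclic di-GMP signalling and biofilm regulation. However, their best-established role is controlling the mrk fimbriae themselves, which are already absent, and they are transcribed separately from the structural operon. To change the interpretation, a neighbouring effect would have to cause most of this severe defect through another route while sparing planktonic growth. That is much less likely than a direct consequence of removing a major adhesin. Restoring mrkABCDF in trans would confirm the assignment.

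If type 3 fimbriae were irrelevant, the mutant should cover the glass and build microcolonies much as its parent does. If they only accelerated initial attachment, the cells that did attach should still grow into sizeable colonies over three days. Persistent single cells and small clumps instead suggest that daughter cells are continually washed away.

The best explanation is that type 3 fimbriae are a major requirement for biofilm formation by C3091 under these conditions, anchoring cells to the surface and helping them hold together as they divide. Without them, cells grow normally but are poorly retained, with weaker adhesion mechanisms accounting for the remaining clumps. Daily images cannot fully apportion the defect between surface attachment and cell-to-cell cohesion, but they support the overall conclusion.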